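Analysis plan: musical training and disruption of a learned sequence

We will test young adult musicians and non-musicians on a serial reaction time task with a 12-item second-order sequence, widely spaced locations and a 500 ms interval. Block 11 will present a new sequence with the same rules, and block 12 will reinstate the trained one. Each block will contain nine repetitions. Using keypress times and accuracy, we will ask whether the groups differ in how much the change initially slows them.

We will retain the conventional contrast, block 11 minus the mean of blocks 10 and 12. However, anticipatory gaze can begin shifting within about two or three repetitions of each change. Any accompanying reaction time recovery would shrink this contrast, possibly unequally between groups. The size of such bias is not established.

We will therefore plot median correct reaction time by repetition and group. For each block, we will calculate repetitions 1–2 minus repetitions 8–9. Subtracting block 10's value from those of blocks 11 and 12 will give drift-corrected adaptation and recovery.

If early trials are meaningfully slower, we will also score initial cost as repetitions 1–2 of block 11 minus repetitions 1–2 of block 10. Block 12 will then contribute to baselines only after levelling off. These separate scores are unvalidated, and none will become primary without a split-half reliability check.

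Flat, well-estimated curves will leave the conventional contrast primary. So will noisy curves, with a note about possible understatement. Given clear early slowing, we will report both scores and state whether the group conclusion differs.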